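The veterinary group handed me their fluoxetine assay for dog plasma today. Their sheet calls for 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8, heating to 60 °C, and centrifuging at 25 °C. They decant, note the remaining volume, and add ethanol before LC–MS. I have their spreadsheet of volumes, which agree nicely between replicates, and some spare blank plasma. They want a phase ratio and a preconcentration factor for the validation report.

A volume read after decanting includes everything trapped beneath the surfactant. At 20–30% ammonium acetate, Triton X-114 can settle as a middle band with aqueous liquid on both sides, so their figures may include a salty bottom layer. Close replicates don't reassure me, since every tube could retain a similar amount.

That layer order is known from just one plasma system, so I need to see what dog plasma does.

1. I'll prepare a pilot tube by their recipe, count the layers, and find the viscous one.
2. I'll decant the top aqueous layer and keep it, recording its volume as Vupper.
3. If there were three layers, I'll slide a microsyringe to the very bottom and slowly pull out the liquid there, recording it as Vlower. Their sheet lacks this step, and it matters most. If there were only two, with surfactant underneath, their decanting was enough.
4. I'll re-spin the surfactant phase and remove any aqueous liquid that appears.
5. Only then will I measure its volume, Vs, and add ethanol. Adding solvent earlier would mix the salty liquid into the extract.

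The phase ratio is Vs/(Vupper + Vlower), and theoretical preconcentration is Vsample/Vs. I'll define Vsample as the plasma volume and allow for the ethanol afterwards.

If a bottom layer was retained, their volumes understate preconcentration by a factor of 1 + Vlower/Vs. A layer as large as the extract would halve the apparent value. I have no dependable figure for Vlower, so I must measure it in fresh tubes.

I'll also assay both removed layers for lost fluoxetine, compare spikes added before and after extraction for recovery, and evaluate matrix effects separately. Finally, I'll try 10% salt, which should give two layers. If recovery is adequate there, the group could avoid the syringe altogether.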